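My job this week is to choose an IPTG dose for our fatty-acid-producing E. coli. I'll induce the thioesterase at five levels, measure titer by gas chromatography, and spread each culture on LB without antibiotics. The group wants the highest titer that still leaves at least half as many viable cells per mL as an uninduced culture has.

That cutoff depends on when I count. Certain producers are said to keep adding colonies for some five days, against two for a close relative, so a single morning count could make me reject a good dose. I don't know whether dose affects the timing. Nor can I score slow plates as failures, since slow producers can survive well or badly.

After a night at 37°C, I'll keep all the plates at room temperature, protected from drying, and recount until each levels off. I'll pick the highest-titer dose whose final count clears the cutoff.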